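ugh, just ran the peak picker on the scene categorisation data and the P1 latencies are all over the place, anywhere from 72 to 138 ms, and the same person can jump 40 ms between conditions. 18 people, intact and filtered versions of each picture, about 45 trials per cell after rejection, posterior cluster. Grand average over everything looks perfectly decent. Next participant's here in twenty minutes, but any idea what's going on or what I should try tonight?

Most likely the picker is grabbing noise or window edges. With 45 trials, a broad or weak P1 has no stable maximum, and filtered scenes can weaken it further.

Tonight, plot the picks on each person's waveforms. Edge picks need a local-peak rule, while hopping between bumps calls for a 20 to 30 Hz low-pass and 50% positive-area latency, in one window covering every condition's peak with about 30 ms either side. Compare odd and even trials: if they disagree as much as conditions do, it's noise. A repeatable double peak suggests your cluster mixes midline and lateral responses, so try PO7/PO8. Try those too if a high-pass condition, plotted alone, peaks negative at O1, O2 or Oz around 100 ms, which the grand average can hide. That happens with faces in some setups and may not with scenes.

If it's still messy, jackknife the condition latencies with the corrected statistics, or report mean amplitude. Run your next participant as planned, since this is fixable offline.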